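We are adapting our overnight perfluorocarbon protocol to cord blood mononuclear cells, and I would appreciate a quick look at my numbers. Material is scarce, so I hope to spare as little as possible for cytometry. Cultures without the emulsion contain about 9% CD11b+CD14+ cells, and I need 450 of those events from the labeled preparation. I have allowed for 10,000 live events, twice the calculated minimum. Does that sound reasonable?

Reserve considerably more. In PBMC, this treatment can push measured monocytes down to around a tenth of their control frequency without harming viability. Evidence is limited, and cord blood may behave differently.

For a first attempt, allow 450 / (0.09 × 0.05) = 100,000 live events, with extra cells for death and staining losses. Run matched labeled and unlabeled cultures from several cords, then replace 0.05 with slightly less than your smallest labeled-to-unlabeled ratio. Record absolute monocyte yields too, because a healthy-looking preparation can still be short of monocytes.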